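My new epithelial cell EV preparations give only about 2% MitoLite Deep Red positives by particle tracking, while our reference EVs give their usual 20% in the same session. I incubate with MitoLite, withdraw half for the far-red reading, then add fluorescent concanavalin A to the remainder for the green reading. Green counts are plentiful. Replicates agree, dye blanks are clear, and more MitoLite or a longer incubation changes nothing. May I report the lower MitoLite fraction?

Blaming the low count on concanavalin A (ConA) would mean discarding a sound observation. Abundant green particles with few far-red ones can indicate interference when the dyes are incubated together, since ConA can nearly abolish MitoLite detection. However, you withdraw the portion for the far-red reading before adding ConA. Those vesicles never meet the lectin, so it cannot have lowered their count.

Report the result in the ordinary way. For each independent preparation, divide the MitoLite-positive concentration by the scatter concentration of the withdrawn portion. Give the mean and spread alongside the reference value, and state the dye concentration, incubation time and detection settings. The normal reference shows that the dye and channel are working, while the lack of improvement with extra dye or time argues against understaining.

Describe the finding as a roughly tenfold smaller fraction of particles detectably labeled by MitoLite under these conditions. Very dim particles can escape detection, so avoid converting that into an amount of mitochondrial material. Your staining routine can stay as it is.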